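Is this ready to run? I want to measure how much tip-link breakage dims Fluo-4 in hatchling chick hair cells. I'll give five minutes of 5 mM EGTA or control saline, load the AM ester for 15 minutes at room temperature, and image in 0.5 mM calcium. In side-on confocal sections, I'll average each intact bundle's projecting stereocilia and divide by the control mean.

Best answer: Averaging over a structure can mislead when it contains both a responsive signal and a fixed one, because the fixed share makes the change look smaller.

With this dye, the fixed share apparently comes from trapping in mitochondria and vesicles beneath the cuticular plate. That zone stays bright after tip links break, which is why soma measurements belong in the lower half of the cell, where fluorescence roughly halves.

Your regions contain only stereocilia, though. These have no mitochondria or store of vesicles, and the side view puts the cell body outside your outline. There is nothing to separate out, so go ahead with the whole-bundle means and matched controls. Expect treated bundles to retain a little under half of control fluorescence.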